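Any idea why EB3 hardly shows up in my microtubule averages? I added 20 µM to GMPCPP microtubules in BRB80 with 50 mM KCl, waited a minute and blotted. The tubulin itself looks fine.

My best bet is the GMPCPP lattice, which EB3 binds less well than GTPγS microtubules. Your 20 µM and one minute should be enough on a good substrate. I'd consider these causes in order:

1. The lattice gives low occupancy. Switch to GTPγS microtubules grown from GMPCPP seeds, or copolymerise tubulin with EB3, which also favours 13 protofilaments.

2. The salt is weakening binding. BRB80 already has substantial ionic strength, so drop the KCl and desalt the EB3 stock just before use. Apply EB3 twice, wicking in between, and include it in any wash.

3. Processing is averaging it away. EB3 binds between protofilaments once per dimer and skips the seam, so mixing up α and β tubulin weakens its density while the tubulin still looks fine. Sort by protofilament number and use a seam-aware approach such as MiRP.

To separate these, check averaged power spectra of raw segments first. A clear 80 Å layer line, stronger than for bare microtubules, points to processing. If it is weak, pellet EB3 with both lattices, with and without KCl, including a control without microtubules. Good binding there suggests you are losing it on the grid.

If you need GMPCPP specifically, try 50 µM or more EB3 in low salt. Measure the lattice spacing afterwards, because EB3 can promote GMPCPP hydrolysis and compaction, particularly during copolymerisation.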